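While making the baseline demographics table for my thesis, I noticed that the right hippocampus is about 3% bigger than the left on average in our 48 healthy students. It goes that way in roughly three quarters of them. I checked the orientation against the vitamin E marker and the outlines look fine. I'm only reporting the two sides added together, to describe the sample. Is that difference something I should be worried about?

No, that is a normal finding. The right hippocampus is typically a few percent larger than the left on MRI in healthy adults, and seeing it in about three quarters of people fits well. The exact size of the difference depends partly on the segmentation method. You have also already checked the two things worth checking, a left-right flip and poor outlines, and a flip wouldn't alter the sum anyway.

Go ahead and report the total as a mean and standard deviation, stating the units, the segmentation method and version, and whether volumes are raw or adjusted for intracranial volume. The asymmetry needs no comment in the table.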